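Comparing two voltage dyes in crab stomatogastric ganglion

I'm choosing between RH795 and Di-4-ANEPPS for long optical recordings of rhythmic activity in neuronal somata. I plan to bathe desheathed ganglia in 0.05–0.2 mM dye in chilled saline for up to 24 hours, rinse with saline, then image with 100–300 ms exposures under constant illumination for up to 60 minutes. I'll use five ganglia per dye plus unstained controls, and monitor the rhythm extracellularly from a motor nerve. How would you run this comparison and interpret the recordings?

The two staining baths differ in more than dye. RH795 dissolves in water, whereas Di-4-ANEPPS usually needs DMSO or ethanol, often with Pluronic. A 10 mM stock would leave 0.5–2% solvent in the bath. Over 24 hours, the upper end could plausibly alter excitability and membrane permeability, and saline-only controls would assign that change to the dye. Long staining also allows internalisation, particularly of Di-4-ANEPPS, adding fluorescence that does not report plasma membrane voltage.

Light has a second action too. Excited membrane dyes generate reactive oxygen species, and an hour of constant illumination can change the rhythm as well as bleach the signal. Unstained ganglia reveal lamp heating but cannot reveal this photosensitisation.

The camera imposes another limit. Exposures of 100–300 ms give at most about 3–10 frames per second. Against a roughly 1 Hz pyloric rhythm, this erases spikes and, at the slow end, badly blurs phase. Such exposures suit measurements of staining and bleaching.

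The comparison should therefore include vehicle-matched controls, with solvent near 0.1% or below where solubility allows, and start with roughly 30–60 minutes of staining. At constant temperature, the nerve should be recorded before staining, after rinsing in darkness, and during illumination. Changes shared with vehicle controls implicate solvent or time, additional dark changes implicate dye, and changes confined to illuminated, stained ganglia implicate phototoxicity. Activity should be imaged at about 10–20 ms for slow waves, or 1–2 ms for spikes. The better dye is the one that retains rhythm-locked signal-to-noise longest without disturbing the rhythm, regardless of brightness.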